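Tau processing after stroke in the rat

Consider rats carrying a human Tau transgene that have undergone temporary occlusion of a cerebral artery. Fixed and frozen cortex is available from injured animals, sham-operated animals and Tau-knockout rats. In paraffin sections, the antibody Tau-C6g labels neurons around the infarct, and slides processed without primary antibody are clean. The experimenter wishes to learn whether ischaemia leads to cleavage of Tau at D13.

These slides demonstrate immunoreactivity only. Tau-C6g can stain paraffin-embedded mouse brain that has no epitope for it, and a no-primary control cannot expose such binding. Evidence is limited, so check rat tissue directly: trustworthy staining must be absent from knockouts and disappear after preadsorption with cleaved Tau.

The better readout is SDS-PAGE and immunoblotting against a defined standard. Incubate 200 ng of recombinant human Tau with 330 ng of active Caspase-6 for one and four hours at 37°C. Likewise digest 100 µg of transgenic brain protein, prepared by heating lysate (95°C, five minutes), centrifuging, and acetone-precipitating the soluble fraction into a pellet for resuspension in caspase buffer. Loss of Tau12 reactivity with preserved total Tau supports successful digestion.

Load digests, undigested counterparts and 20 µg of each inhibitor-protected cortical lysate. Probe overnight at 4°C with Tau-C6g diluted to ignore intact Tau. Accept a Tau-sized band only if knockout and undigested recombinant lanes lack it, then compare injured with sham animals.

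An absent band leaves the question open, especially when the brain digest is also blank. The antibody can recognize the recombinant product yet overlook cleaved Tau from brain.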